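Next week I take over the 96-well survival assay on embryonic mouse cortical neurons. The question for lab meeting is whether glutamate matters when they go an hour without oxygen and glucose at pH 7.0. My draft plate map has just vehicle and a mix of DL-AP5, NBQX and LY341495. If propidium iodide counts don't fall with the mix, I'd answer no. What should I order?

I should order pure D-AP5 and the ASIC1a inhibitor PcTX-1. Glutamate directly amplifies ASIC1a currents at this pH, as DL-AP5's L-isomer does in transfected cells. Changing isomer isn't enough, because even the D-AP5 mix worsens ASIC1a-dependent death under my conditions. Stubbornly high counts therefore wouldn't acquit glutamate.

The mix will contain 50 µM D-AP5 and 10 µM of each other blocker, with pH matched afterwards to within 0.02 units. I'll redraw the map so that half the vehicle wells and half the blocker wells get 100 ng/ml PcTX-1, where I expect less death.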